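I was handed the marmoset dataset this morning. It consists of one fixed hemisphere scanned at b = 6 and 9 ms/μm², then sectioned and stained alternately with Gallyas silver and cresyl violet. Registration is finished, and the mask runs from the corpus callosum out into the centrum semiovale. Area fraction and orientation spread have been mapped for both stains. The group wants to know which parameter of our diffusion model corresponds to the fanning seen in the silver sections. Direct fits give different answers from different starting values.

My instinct is to regress on fanning alone, but fanned regions probably have less myelin. Dispersion and axon loss both lower anisotropy, and only the latter moves the spherical mean. A little borrowed density signal could therefore hand a confident win to extra-axonal space replacing axons.

So I will inspect the correlations, then put all four centred stain metrics and an intercept into one regression of each shell's l=0 and l=2 measures. That choice matters most.

My observed change Δy will be the myelin dispersion coefficients times that metric's 0.1th to 99.9th percentile span. Resampling voxels gives me its covariance C. For candidates, I need roughly 20,000 prior draws, nudging one parameter or fraction pair at a time, to learn the derivative's mean μ and covariance Σ at the intercept signal. I will integrate N(Δy; aμ, a²Σ + C) over signed size a and normalise.

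Real dispersion should leave the adjusted means flat. Since this approach has had little testing, I will also check chi-squared mismatch and see whether fanning alone picks another winner.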